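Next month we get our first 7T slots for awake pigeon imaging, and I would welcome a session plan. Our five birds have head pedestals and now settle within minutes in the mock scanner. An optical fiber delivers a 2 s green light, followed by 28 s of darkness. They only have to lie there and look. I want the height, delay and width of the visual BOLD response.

Birds that settle so readily are likely to shut their eyes in the dark, diluting your average. Your priority is keeping them interested.

Once your ethics approval covers it, take their water away the evening before and return it after scanning. Mount a small well at the beak tip, with separate filling and emptying pumps, and make sure each bird drinks there. On every flash, make about 0.2 ml available for 1 s, whatever the bird does. The pedestal keeps the head effectively still while the lower jaw moves.

Put a piezoelectric sensor beneath that jaw, subtracting a nearby reference to remove scanner interference. This approach rests on hands-on experience, so watch the trace and investigate pauses for sleep or satiety.

Collect five 30-trial runs using single-shot fast spin-echo (TR 2 s, effective TE about 42 ms), with saturation bands over the eyes. Because reward engages widespread areas, select the entopallium from the first run and measure it in the rest. Expect roughly a 1% peak at 5 s, about 5 s wide, reflecting both light and drinking.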